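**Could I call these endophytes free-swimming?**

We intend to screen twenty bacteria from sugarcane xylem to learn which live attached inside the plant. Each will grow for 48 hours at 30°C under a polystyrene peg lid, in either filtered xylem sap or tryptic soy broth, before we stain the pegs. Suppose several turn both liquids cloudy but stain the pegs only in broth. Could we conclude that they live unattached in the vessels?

**Best answer**

That inference carries a failure to stick from one material over to a quite different one. Adhesion is a property of a cell and a surface in a particular liquid, so making the liquid realistic does not make a negative result realistic.

Cloudy sap would show that your isolates are fed. Clean pegs would show that they leave little biofilm on polystyrene in sap. Neither tells you what they do on plant cell walls, and you could end up classing true wall dwellers as swimmers.

A xylem bacterium that forms abundant biofilm in rich medium can form very little in sap on bare PVC or glass. The missing cellulose-rich wall is probably responsible, and coating glass with carboxymethyl cellulose–dopamine can raise coverage around sixfold. The evidence is narrow, so for your isolates and pegs this remains a suspicion.

Retest the negatives on bare and coated glass, since the coating is untested on polystyrene. Apply 20 mg/mL aqueous conjugate, with 20 µL of 1 M NaOH per mL, overnight at 37°C, and rinse three times. Grow the isolates in sap, then image them against matched cell-free blanks. Any that cover the coated glass should come off your free-swimming list.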